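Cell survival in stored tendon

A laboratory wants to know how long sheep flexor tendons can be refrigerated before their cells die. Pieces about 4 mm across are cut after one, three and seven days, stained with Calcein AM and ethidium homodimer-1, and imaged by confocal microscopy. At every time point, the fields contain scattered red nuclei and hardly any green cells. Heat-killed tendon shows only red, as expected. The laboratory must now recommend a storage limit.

Most people would first try shorter storage, trusting the assay because the killed control worked. That control, however, looks the same whether or not Calcein AM reaches living cells. In dense matrix, calcein can miss live cells, probably through poor penetration, while ethidium still labels dead ones. Healthy outer annulus of the intervertebral disc can read a few percent viable instead of about 90%, even in small pieces.

Begin with freshly dissected tendon from every region being measured. If it reads above roughly 85%, direct staining is adequate. If it reads low, withhold judgment on storage and proceed as follows.

1. Incubate 3–5 mm pieces in 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C.
2. Stain in serum-free DMEM with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for 1 hour at 37°C in darkness.
3. Wash twice, image immediately and calculate 100 × green/(green + red).

This recipe rests on limited bovine disc work. Before repeating the storage series, confirm that fresh tendon reads high, killed tendon reads near zero, and digestion does not reduce red counts in killed pieces.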